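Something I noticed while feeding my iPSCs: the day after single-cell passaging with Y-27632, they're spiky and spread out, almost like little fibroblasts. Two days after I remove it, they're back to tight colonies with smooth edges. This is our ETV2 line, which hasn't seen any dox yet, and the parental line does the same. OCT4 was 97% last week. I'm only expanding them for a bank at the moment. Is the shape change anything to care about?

No, that's the normal response to Y-27632. Inhibiting ROCK relaxes the actomyosin tension that keeps colonies compact, so the cells spread and put out spiky processes, especially when they have few neighbors. Tight colonies returning after washout and 97% OCT4 are just what you want, and the parental line doing the same means there's no reason to suspect leaky ETV2.

Carry on with the bank, with a few routine habits:

- Keep Y-27632 to about the first 24 hours after passaging, at the usual 10 µM.
- Judge morphology at least two days after removing it. Flat patches that persist then and expand between passages would be worth clearing before you freeze.
- Freeze while the cells are still growing well, at about 70 to 80% confluence and roughly a million cells per vial.
- Test for mycoplasma and check the karyotype at the banking passage. Repeated single-cell passaging can select for abnormal cells, so EDTA clump passaging is a good option if you have many passages to go.
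- Thaw one vial to confirm recovery before you let the running culture go.

Expect the same spiky look when you thaw into Y-27632. A photo of each stage in the bank record will save the next person from wondering.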